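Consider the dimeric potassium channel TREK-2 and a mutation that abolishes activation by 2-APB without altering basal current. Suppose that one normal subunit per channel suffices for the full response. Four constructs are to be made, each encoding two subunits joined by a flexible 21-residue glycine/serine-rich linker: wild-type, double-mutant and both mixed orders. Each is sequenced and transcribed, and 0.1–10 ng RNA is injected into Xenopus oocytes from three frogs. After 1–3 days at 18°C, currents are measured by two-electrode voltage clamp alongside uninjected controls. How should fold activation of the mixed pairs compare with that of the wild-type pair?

Each mixed pair contains one normal subunit, and one is sufficient, so both mixed orders should be activated as strongly as the wild-type pair. Fold activation compares each oocyte with its own baseline, which cancels differences in the number of channels expressed.

This assumes that the channels have the composition encoded. If oocytes cut the linker and the freed subunits paired at random, a mixed construct would yield one quarter wild-type, one half mixed and one quarter double-mutant channels. That last quarter would carry basal current without responding, reducing the drug-induced increase to 75% of the wild-type value.

Such a loss would require nearly complete cleavage and exchange of partners, and neither is likely. Glycine/serine linkers are generally poor protease substrates, and two subunits made in one chain are well placed to pair as they fold. Once assembled, they share an extensive interface in the membrane and extracellular cap, so cutting a cytoplasmic linker would leave the same partners together. Even if a tenth of the channels came from reshuffled subunits, only about 2.5% would be unresponsive, an effect smaller than ordinary variation between oocytes.

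The original expectation holds. **Both mixed pairs should show essentially the same fold activation as the wild-type pair**, whichever subunit comes first, while the double mutant remains at about 1-fold, meaning no activation.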